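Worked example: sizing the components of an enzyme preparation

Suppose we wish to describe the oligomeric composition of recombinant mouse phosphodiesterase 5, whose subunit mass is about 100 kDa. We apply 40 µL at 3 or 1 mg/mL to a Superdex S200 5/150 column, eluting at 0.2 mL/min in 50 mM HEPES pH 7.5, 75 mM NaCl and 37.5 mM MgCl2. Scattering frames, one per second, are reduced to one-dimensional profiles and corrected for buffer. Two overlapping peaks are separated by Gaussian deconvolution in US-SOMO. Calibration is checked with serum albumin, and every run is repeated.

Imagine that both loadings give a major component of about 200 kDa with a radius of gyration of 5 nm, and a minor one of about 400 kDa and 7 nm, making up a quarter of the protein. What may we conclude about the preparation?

Let's begin with the masses. With a 100 kDa subunit, 200 kDa corresponds to a dimer, the usual form of PDE5, and 400 kDa to a tetramer. The radii fit as well. Two dimers, each with a 5 nm radius of gyration, would give 7 nm if their centres were about 10 nm apart, which is reasonable for elongated molecules in contact.

Could the larger species be made by the X-ray beam? Damage would have to convert a quarter of the protein during its brief passage through the cell. We would expect that to produce rising sizes or a baseline that fails to recover, especially during and after the main peak. A distinct component eluting ahead of the dimer was already larger on the column, before exposure, so we can set damage aside.

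Could we be forcing two Gaussians onto a rapidly exchanging mixture? Here the two loadings help us. For a simple dimer-tetramer equilibrium with 25% tetramer at the higher loading, threefold dilution should lower that share to roughly 12%. We see a quarter both times, which argues against rapid exchange. Peak overlap does leave some uncertainty in the fractions and masses, but recovering the same sizes at both loadings, with a twofold mass ratio, makes a fitting artefact unlikely.

We may conclude that, in this buffer, the preparation is about three-quarters dimer and one-quarter tetramer-sized species by mass, or roughly six dimers per tetramer by particle count. The larger form behaves as a stable or slowly exchanging population over the concentrations and times tested. This describes the recombinant preparation, and leaves open what holds the tetramer together and whether it occurs in cells.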